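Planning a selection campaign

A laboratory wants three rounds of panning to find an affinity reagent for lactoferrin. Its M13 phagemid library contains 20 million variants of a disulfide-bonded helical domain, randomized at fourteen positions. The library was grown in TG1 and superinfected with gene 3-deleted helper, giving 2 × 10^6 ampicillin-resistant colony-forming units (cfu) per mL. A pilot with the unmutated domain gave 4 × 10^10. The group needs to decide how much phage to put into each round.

Repair production before choosing an input. Copies per clone equal titer × volume / N, where N is library size, so 1 mL of this stock supplies only 0.1. Concentrating liters would raise that average, but could not restore clones that were never packaged.

Randomized domains can harm their host, a risk that the parent pilot does not test. Released phagemids may spread harmful variants by entering other producers through F pili. To check for suppression, superinfect parent, library and an equal mixture of the cultures. A mixture yielding far below half the parent titer shows that the library suppresses other cells.

The essential change is to produce phage in F-negative cells. These cannot be infected, so they must carry the helper as a plasmid.

1. Transform DH5alpha with kanamycin-resistant, gene 3-deleted helper DNA, and make the cells electrocompetent.
2. Grow the TG1 library without helper and purify its plasmids.
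3. Electroporate the pool into the helper-carrying cells. For equally abundant clones, T transformants retain a fraction 1 − exp(−T/N), so 60 million retain about 95%.
4. After recovery, grow overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
5. Pellet the cells and titer the supernatant on TG1. Expect 10^10 to 10^11 ampicillin-resistant cfu/mL, with over 1,000-fold fewer kanamycin-resistant units from packaged helper.
6. Pan with 1 mL of buffered, blocked supernatant, which at those titers supplies 500 to 5,000 copies per clone. Omit PEG precipitation as a precaution against aggregates.
7. Recover each round's output by infecting TG1, purify the plasmids and return to step 3.

The supporting evidence is narrow, and reinfection remains unproven because strain and helper delivery change together. Sequence the pool before and after packaging to check diversity, and assess folding and display separately from titer.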